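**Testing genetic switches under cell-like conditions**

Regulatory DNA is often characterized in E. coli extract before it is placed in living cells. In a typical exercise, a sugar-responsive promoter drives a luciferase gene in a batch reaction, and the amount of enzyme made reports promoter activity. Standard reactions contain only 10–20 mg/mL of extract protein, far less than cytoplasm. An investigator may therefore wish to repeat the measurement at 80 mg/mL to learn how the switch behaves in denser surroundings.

Concentrating the extract also raises the optimal level of nucleoside triphosphates (NTPs). An unchanged recipe can lose most of its output and make a sound promoter look weak. Using the fully induced construct, compare the standard dose (1 mM each ATP and GTP, 0.67 mM each CTP and UTP) with twice and three times that dose at each extract concentration, then readjust magnesium. The higher doses inhibit dilute extract but can largely restore concentrated extract, so give each its own optimum. Evidence covers only one reporter, so verify the shift with luciferase on separate days.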